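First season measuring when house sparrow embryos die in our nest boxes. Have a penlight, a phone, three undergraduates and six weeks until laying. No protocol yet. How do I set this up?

I'd candle each egg on a fixed schedule, then open every unhatched egg to check your calls. Candling brackets the time of death, but early deaths look like infertile eggs, and speckling can hide live embryos.

- Apply now for permits and ethical approval, including egg collection, as these may take all six weeks.
- Fit the penlight with a foam collar, make a blackout bag, and practise on incubated quail eggs.
- Check boxes daily during laying and number eggs with a fine nontoxic marker.
- Candle on incubation days 4, 7 and 10, keeping visits under five minutes. Hatching starts around day 11.
- Film each egg for ten seconds and record live, dead, no development or unreadable, plus shell darkness. Vessels with movement or a heartbeat mean live, while a blood ring means dead. Speckling can hide both, so missing vessels alone don't mean death.
- Light the blunt end and score the air cell border too. Sharp suggests live, while blurred suggests dead or infertile contents breaking down. Before relying on this in sparrows, check against egg fates whether it holds and from what day.
- Have two students score each clip independently, and leave all eggs in place. Any "dead" eggs that hatch reveal scoring errors.
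- Collect failures three days after their nestmates hatch, open them, and stage embryos against a songbird series such as the zebra finch.

Record each death as an interval, keeping predation and desertion separate. If many eggs prove unreadable, try a brighter cool LED or borrow a digital egg heart monitor. Separating infertility from very early death needs DNA staining of the germinal disc and yolk membrane, so arrange microscope access if that matters.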